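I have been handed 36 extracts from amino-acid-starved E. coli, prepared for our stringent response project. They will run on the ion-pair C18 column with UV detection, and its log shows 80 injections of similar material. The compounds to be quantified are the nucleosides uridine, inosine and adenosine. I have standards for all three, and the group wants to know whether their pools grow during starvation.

Phosphate groups bind divalent metals, which probably build up on a column as extracts pass through. That is the likely reason ppGpp can split after just 30–50 injections. If ppGpp were my target, I would schedule washes with 50 mM EDTA at pH 8.0 and consider a separate anion-exchange run.

My three compounds are nucleosides, however, so they carry no phosphate, and those 80 injections give me no reason to change anything. I will equilibrate the column, check retention and resolution, calibrate with the standards, and integrate as usual.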